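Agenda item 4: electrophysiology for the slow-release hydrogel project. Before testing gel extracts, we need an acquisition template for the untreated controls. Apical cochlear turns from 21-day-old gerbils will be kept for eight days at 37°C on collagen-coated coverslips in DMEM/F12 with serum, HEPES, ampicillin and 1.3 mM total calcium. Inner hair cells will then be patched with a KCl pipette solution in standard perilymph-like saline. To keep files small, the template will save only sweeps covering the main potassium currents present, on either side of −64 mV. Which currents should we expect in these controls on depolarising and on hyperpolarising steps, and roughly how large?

At 21 days, gerbil inner hair cells are functionally mature. Freshly isolated, they show a large, fast BK current and a slower delayed rectifier on depolarisation, together reaching ten nanoamperes or more. Hyperpolarisation deactivates a small KCNQ current that is open at rest. The issue is whether that profile survives eight days in culture.

The recording conditions should not conceal it. A KCl pipette and perilymph-like saline support all these currents, and BK activation in these cells depends little on calcium entry. Ampicillin lacks the hair cell toxicity of aminoglycosides, while serum, HEPES and collagen give no particular reason to expect channel block.

The loss of normal input matters more. In the animal, the bundles face endolymph containing only tens of micromolar calcium, and the endocochlear potential drives a standing transducer current. In the dish, that potential is absent, and 1.3 mM calcium both lowers resting open probability and partly blocks the channel. Tip links may also be damaged, and innervation is severed. Because the mature channel complement depends on continuing transduction, eight days of greatly reduced input could allow substantial reversion, even in cells that look healthy.

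Such reversion would reduce BK and KCNQ currents, leave the delayed rectifier dominant, and permit the immature inward rectifier to return. The hyperpolarising sweeps would then contain a sustained inward current growing below the potassium equilibrium potential. A template scaled around fresh adult cells could miss it.

Expect immature-like controls: mainly slow delayed rectifier current on depolarisation, roughly 2–5 nA near 0 mV, and inward rectifier current of a few hundred picoamperes near −124 mV, with BK and KCNQ much reduced. This reversion is more likely than not, but unproven here, and the amplitudes are rough. Save 200 ms steps from −144 to +36 mV, including their onsets, so any surviving mature currents are retained.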